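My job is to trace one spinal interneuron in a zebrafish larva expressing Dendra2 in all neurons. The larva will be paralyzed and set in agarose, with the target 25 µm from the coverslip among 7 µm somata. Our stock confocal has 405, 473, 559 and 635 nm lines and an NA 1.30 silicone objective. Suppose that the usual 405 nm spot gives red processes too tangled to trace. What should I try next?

Movement during the scan is the obvious suspect, but a paralyzed, embedded larva should hold still.

What matters more is that I am addressing one point inside a volume that is responsive throughout. A beam that can drive a reaction unaided does so before and after its focus, and a confocal pinhole only hides that from the detector. Here the violet cone crosses somata stacked over and under my interneuron. The tangle would probably be several neurons, and I could credit their branches to one. Turning the power down will not cure it.

I will try primed conversion, in which blue light creates a brief intermediate that red light converts. Needing both is probably what concentrates the reaction at the focus. It takes no beam-separating optics with our objective, and gel estimates put the converted zone at about 4–8 µm axially.

I will measure 2–4 µW of 473 nm and 1–2 mW of 635 nm at the sample. With both on together, I will scan a 4–5 µm circle inside the soma at about 2 µs per pixel, for several seconds to a minute. If the red is faint, I will scan longer, since more blue would bleach the protein. Once side views show a single red soma, I will allow 2–4 hours for the neurites to fill.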